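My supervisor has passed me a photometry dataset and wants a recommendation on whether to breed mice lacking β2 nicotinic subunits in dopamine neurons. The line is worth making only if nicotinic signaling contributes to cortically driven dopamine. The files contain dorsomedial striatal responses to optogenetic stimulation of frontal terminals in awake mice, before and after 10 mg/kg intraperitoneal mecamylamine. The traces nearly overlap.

Dopamine evoked by driving cortical terminals with light can survive systemic mecamylamine even when much of it depends on nicotinic receptors. I therefore can't reject the breeding project on these traces. Even showing that the injection dampens sensory dopamine wouldn't make them decisive.

What I need is a block at the fiber tip. I'll request a small cohort with optofluid cannulas so I can illuminate, record and infuse in the same tissue. After collecting baseline responses, I'll run in mecamylamine at 2 µg/µL and 0.06 µL/min, then repeat the stimuli about 10 minutes into delivery. Each animal also needs a saline day. My comparison will be the percentage of the baseline peak left under each treatment.

If the drug removes around half while saline does little, I'll favor breeding. The evidence for this recipe is narrow, though, and such a concentrated solution could affect NMDA receptors. I'd want to see evoked acetylcholine persist before committing the money. For now, I'll recommend holding the decision until the infusions are done.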